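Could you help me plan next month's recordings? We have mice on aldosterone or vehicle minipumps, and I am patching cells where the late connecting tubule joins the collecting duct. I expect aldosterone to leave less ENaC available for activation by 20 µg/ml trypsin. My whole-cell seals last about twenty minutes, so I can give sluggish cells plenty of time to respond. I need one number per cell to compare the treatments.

Give every cell the same three minutes. Trypsin responses usually fade after peaking at 3–5 minutes, and this segment's current rises unprompted, so extra waiting mixes lost activation with added drift.

Run two-minute amiloride washout and reapplication cycles throughout, starting trypsin at zero. Divide the amiloride-sensitive current at +3 minutes by that at −1 minute. Repeat with mock exchanges in separate cells from both pump groups. Your number is each trypsin-treated cell's ratio minus its group's mean mock ratio. The timing rests on limited evidence, so pilot it first.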